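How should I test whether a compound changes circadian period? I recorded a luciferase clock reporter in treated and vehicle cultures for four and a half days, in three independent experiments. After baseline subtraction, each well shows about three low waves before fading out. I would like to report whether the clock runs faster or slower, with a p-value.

Best answer: Measure the period five ways before naming a direction. Shallow waves can change shape between cycles, moving each landmark differently, so the same wells may give significant shortening by one measure and significant lengthening by another. A small p-value cannot expose a bias that all replicates share.

Using one time window throughout, fit each detrended, smoothed trace with y = A·exp(−kt)·cos(2πt/τ + φ), where τ is the period. Then calculate the mean interval between peaks, between troughs, between rising mean-crossings, and between falling mean-crossings.

For each estimator, test treated minus vehicle with 10,000 label permutations within experiments, and apply a Bonferroni correction. Report all five differences, since an average would hide contradictions.

If the signs agree, give the direction and range, even if some tests miss significance. An effect seen by only one estimator is tentative. If significant effects oppose each other, say that no consistent period change could be established.

Evidence for such reversals is limited, and no estimator is known to be best, so check with a second reporter or longer recordings.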